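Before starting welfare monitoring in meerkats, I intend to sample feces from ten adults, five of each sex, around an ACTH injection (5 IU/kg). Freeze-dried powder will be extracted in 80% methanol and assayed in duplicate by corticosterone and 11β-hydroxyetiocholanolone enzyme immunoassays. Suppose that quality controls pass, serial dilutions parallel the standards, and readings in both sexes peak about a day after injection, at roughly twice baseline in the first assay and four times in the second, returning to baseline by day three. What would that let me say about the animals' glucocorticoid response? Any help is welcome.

Let's follow one meerkat. It is caught and injected, and within minutes its adrenal cortex releases more cortisol. Over the next hours the liver metabolises that cortisol, bile carries the products into the gut, and bacteria modify them further. By the time we collect the peak sample a day later, the animal may be back to normal, but its feces record the earlier surge. Capture probably adds some cortisol of its own, which is still the response we want to detect.

Could we be reading androgen metabolites instead? Some resemble cortisol metabolites, and parallel dilution doesn't exclude cross-reaction. But gonadal androgens would have to surge after ACTH in both sexes, on the schedule expected for cortisol. If they supplied, say, a quarter of the baseline signal, they would need to rise thirteenfold to explain a fourfold peak alone, and ACTH gives the gonads no such stimulus. Adrenal androgens are a fairer candidate, since some yield 11-oxygenated metabolites that the second antibody could recognise. They may contribute, but cortisol should be the major product of this stimulation, and a differently targeted antibody rises at the same time. An androgen-dominated response is therefore unlikely.

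We should also ask whether twofold and fourfold disagree. Each antibody sees a different set of metabolites over a different background, and the gut averages secretion over hours. Unequal rises are expected, and neither is the fold change in plasma cortisol.

We can say that the animals mounted a transient adrenocortical response, detected as fecal glucocorticoid metabolites in both sexes, peaking at about one day and clearing by day three. That physiologically validates both assays, with the 11β-hydroxyetiocholanolone assay the more responsive and, given comparable baseline scatter, the better choice for monitoring. We would read future samples against each animal's baseline, as reflecting adrenal activity about a day earlier.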